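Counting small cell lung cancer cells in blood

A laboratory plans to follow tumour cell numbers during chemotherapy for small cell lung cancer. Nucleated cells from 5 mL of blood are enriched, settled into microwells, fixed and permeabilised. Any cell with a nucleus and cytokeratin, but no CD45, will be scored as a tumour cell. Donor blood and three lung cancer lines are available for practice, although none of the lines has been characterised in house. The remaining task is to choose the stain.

Most people would first pool directly conjugated pan-cytokeratin antibodies. Where cytokeratin is scarce, as it can be in this cancer, that mixture may miss nine cells in ten. Recognising many isoforms does not ensure a visible signal.

Use unlabelled primaries, each of which can gather several bright secondaries. Work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block. Apply the mouse IgG1 clones CK3-6H5, AE1 and AE3, initially at 5 µg/mL, for 30 minutes. Wash three times. Apply Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), CD45-PE clone 5B1 (about 1:11) and DAPI (0.5 µg/mL) for 20 minutes. Wash three times and image.

Clone 5B1 is IgG2a, so the secondary ignores it. An IgG1 CD45 antibody or a general anti-mouse secondary would turn leukocytes green.

Set thresholds with the dimmest line, unspiked blood and a control lacking cytokeratin primaries. A quarter to a half of weak cells may still go uncounted. Evidence is limited to cultured cells, so measure your own recovery as 100 × detected / spiked.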